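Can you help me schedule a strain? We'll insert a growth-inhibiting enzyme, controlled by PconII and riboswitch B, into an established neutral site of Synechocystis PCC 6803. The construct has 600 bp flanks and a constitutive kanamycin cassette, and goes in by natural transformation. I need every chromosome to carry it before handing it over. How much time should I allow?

People often fear that an insertion will disrupt something essential, but your neutral site answers that.

A toxic protein, kept low in a cell with many chromosomes, does recall a known difficulty. Where an induced enzyme must convert every copy, skimping on it can leave the conversion unfinished. That probably explains poor Cas9 editing with PconII, and is why such editors use strong Ptrc and its full leader with tight riboswitch B.

That difficulty requires the induced protein to be doing the converting. Yours is only cargo. The cell's own recombination inserts it and kanamycin drives segregation, so its induced level has no bearing on your timetable.

Schedule an ordinary marked insertion. Allow about two weeks for transformants, then three or four weekly restreaks on increasing kanamycin. Hand the strain over once PCR shows no wild-type band.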